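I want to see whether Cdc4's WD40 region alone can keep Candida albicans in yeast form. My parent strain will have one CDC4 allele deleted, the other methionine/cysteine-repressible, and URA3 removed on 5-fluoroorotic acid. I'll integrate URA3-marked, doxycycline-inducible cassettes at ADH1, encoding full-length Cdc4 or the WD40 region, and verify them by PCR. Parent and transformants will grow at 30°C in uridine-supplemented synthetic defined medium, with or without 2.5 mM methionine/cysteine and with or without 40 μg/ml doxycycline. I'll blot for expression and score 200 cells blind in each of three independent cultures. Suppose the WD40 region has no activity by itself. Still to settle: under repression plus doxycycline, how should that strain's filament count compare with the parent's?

The transformants regain URA3 while the parent lacks it, and Ura3 levels can influence C. albicans filamentation. That effect largely reflects uridine limitation, however, and every culture here is supplemented. Cdc4 depletion also drives strong filamentation without any hyphal inducer, so a residual marker effect should be small by comparison. The full-length strain carries the same marker at the same locus, so its rescue can be attributed to Cdc4.

Under repression plus doxycycline, the WD40 strain should therefore be mostly filamentous, with a count about the same as the parent's, within culture-to-culture variation, even with the fragment visible on the blot. Only the full-length strain should stay mainly in yeast form.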